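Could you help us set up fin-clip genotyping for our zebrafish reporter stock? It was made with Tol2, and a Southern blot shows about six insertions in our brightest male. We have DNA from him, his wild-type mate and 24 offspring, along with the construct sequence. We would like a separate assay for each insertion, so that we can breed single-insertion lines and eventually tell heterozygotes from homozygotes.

You need the flanks first, because primers inside the construct cannot distinguish loci.

1. Make an outward Tol2 primer with about 30 matching bases and a 19-base tail. Make four walking primers, each comprising that tail, ten degenerate bases and a different GC-rich 3' six-base palindrome.
2. For each walker, combine Taq, 35 ng DNA, 0.2 µM Tol2 primer and 0.4 µM walker.
3. Run 20 cycles annealing and extending at 72°C, then only two annealing at 60°C.
4. Dilute 25-fold into 0.4 µM tail primer for 26 two-step cycles at 72°C.

Step 3 matters most. Junctions apparently win because they need one rare walker priming, whereas unrelated DNA needs two. Ordinary cycling at 60°C throughout would squander that advantage and could leave you designing assays for irrelevant loci.

Expect sharp bands to be junctions, provided reactions given only one first-round primer lack them. Support is limited to maize, and low-copy targets may be noisier, so clone the bands and confirm that Tol2 sequence continues past your primer. Then genotype each locus with two flanking primers and one Tol2 primer.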